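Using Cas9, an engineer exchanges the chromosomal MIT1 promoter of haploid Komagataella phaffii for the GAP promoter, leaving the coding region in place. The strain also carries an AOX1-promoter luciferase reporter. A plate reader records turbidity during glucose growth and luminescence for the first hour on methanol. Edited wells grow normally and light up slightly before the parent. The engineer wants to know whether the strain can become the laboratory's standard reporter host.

Start from a balance: the change in Mit1 equals synthesis minus degradation and dilution. In the parent, synthesis starts low and jumps on methanol. In edited cells, Mit1 is already present, but synthesis gets no such boost and may decline. The curves can therefore cross after the recording ends. Editing in place still leaves one GAP-driven copy as the sole source, so expect weaker target expression later and slower methanol growth.

It follows that dosage must be judged against the induced parent. Compare it with strains carrying one, two and perhaps three verified copies, plus a native-promoter complement. Extend the recording, and sample MIT1, AOX1, DAS and FLD1 transcripts hourly from zero to four hours, using ACT1 and one shared glucose-grown control calibrator. Because Mit1 governs both formaldehyde production and removal, track growth for days alongside Nash assays. Accept the fewest copies that match the control on both.

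Finally, compare transcripts after two to three hours at 0, 0.01, 0.1 and 1% methanol. Extra copies add supply without adding regulation, so a host meant to report concentration should keep its native promoter.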